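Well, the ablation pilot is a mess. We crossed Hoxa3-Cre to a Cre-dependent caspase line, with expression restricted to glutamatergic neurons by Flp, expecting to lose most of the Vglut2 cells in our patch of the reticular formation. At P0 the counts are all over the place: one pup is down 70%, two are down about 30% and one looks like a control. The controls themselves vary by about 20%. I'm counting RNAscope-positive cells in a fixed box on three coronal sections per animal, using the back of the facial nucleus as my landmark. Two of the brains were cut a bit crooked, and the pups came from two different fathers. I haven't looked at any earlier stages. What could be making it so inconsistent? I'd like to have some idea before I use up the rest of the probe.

I suspect sampling first. With three sections, a fixed box and crooked cuts, a small shift in level can move you out of the ablated territory, and controls varying by 20% make a 30% loss hard to interpret. The ablation could also shift your facial landmark.

Next is genotype or variable recombination. Each pup needs Cre, Flp and the caspase allele, so regenotype all four, especially the normal-looking one, and see whether the results sort by father. Even with efficient killing, Vglut2 neurons from outside the Cre lineage will remain in the box and dilute the effect. That includes any from caudal r6, which the Hoxa3-Cre transgene misses.

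Before using more probe, align your existing images using the facial nucleus, nucleus ambiguus and inferior olive, and recount blind at matched levels. If the spread shrinks, sampling was the problem. For new brains, collect a full series, choose levels with Nissl or ChAT, and count every fourth section through the region against littermates.

If the spread persists, cross each father to a dual Cre/Flp reporter such as Ai65, with Flp present, to see what fraction of the patch you can target and how consistently. If the same part is always unlabeled, try that cross with MafB-Cre, which covers all of r6. Cleaved caspase-3 staining around E12.5 to E14.5 can then check for killing, since dead cells may be cleared by P0. Good targeting with poor killing would justify switching to an intersectional DTA line.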